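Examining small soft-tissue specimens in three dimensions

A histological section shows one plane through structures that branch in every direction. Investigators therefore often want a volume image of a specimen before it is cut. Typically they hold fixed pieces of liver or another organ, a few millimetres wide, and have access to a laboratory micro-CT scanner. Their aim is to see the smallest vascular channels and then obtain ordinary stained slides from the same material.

Begin with a pilot in unstained paraffin. Laboratory sources have far less flux and coherence than synchrotrons, so a brief scan of a whole block is unlikely to suffice. Cut a narrow core, allow hours to days of scanning, and apply drift correction and phase retrieval, which together can improve contrast-to-noise greatly. Even nuclei may become visible. Success varies between laboratories, however, and liver can be difficult, so compare the slices with stained sections of that core. Keep paraffin if it shows what you need or if blocks must remain intact.

Where contrast falls short, freeze-dry. The density step at a protein boundary is roughly 0.45 g/cm³ against wax but 1.35 g/cm³ against air. Leave out eosin, which is unnecessary in dried liver and can restrict later analyses. Establish acid concentration, timings and scan settings on spare tissue, then proceed as follows.

1. Fix in formaldehyde, measure the piece and acidify with acetic acid.
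2. Wash in phosphate-buffered saline, followed by ultrapure water to remove salts.
3. Dehydrate in ethanol, snap-freeze and lyophilise to constant mass in an ethanol-compatible dryer.
4. Measure again and inspect for cracks and ice damage.
5. Mount rigidly in a dry, closed, thin-walled holder, keeping glue and wax out of the pores.
6. Scan dry with several voxels across a sinusoid, and confirm that sinusoids can be traced between slices. Voxel size equals effective detector pixel size × R1/(R1 + R2), where R1 is the source-to-sample distance and R2 the sample-to-detector distance.
7. Rehydrate, embed in paraffin and section for H&E and immunostaining.
8. Align slides to the volume by their vessels, allowing for deformation.

Dried liver largely retains its architecture but may shrink to about 30% of its volume, or two-thirds of its length. Support for the procedure is limited and mostly qualitative, and it has not been shown to outperform optimised paraffin imaging. Validate other organs and absolute dimensions, and test every antibody against an adjacent, conventionally processed piece.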